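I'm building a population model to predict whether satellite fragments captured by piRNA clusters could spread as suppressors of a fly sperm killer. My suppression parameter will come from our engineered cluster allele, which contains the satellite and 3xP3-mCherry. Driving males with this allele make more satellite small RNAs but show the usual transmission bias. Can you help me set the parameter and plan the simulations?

Ordinarily you would enter zero suppression, but that could build a marker artifact into every prediction. Natural captures lack 3xP3, a strong promoter that may mask suppression despite elevated RNAs. How often this happens is unknown.

First excise or edit out the marker, checking insert retention by PCR. Remeasure drive alongside matched marked and parental lines, and fit the parameter to the unmarked allele.

Cross-check by elevating RNAs from the endogenous satellite. Kipferl mutants qualify only when replicated sequencing demonstrates that those small RNAs increase in testes of the genotype scored.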